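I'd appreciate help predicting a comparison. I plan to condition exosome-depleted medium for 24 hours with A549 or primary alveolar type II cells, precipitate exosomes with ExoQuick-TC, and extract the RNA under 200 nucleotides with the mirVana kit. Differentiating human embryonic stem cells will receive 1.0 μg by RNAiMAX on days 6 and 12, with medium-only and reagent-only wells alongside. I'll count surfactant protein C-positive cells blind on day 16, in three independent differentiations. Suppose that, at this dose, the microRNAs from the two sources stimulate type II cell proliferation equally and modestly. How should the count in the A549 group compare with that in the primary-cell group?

Let's follow what travels with the microRNA. ExoQuick-TC brings down proteins and other particles, including surfactant from the primary cells. However, mirVana's phenol extraction and column washes remove nearly all the protein, lipid and polymer, so we shouldn't be transferring stainable surfactant protein C. RNAiMAX can stress cells, but both groups get the same lipid and RNA mass, and the reagent-only wells help us gauge that.

Could messenger RNA slip through and drive proliferation? We would need enough intact, translatable message, differing between sources, to rival the microRNA effect. Exosomal messenger RNA is scarce and largely fragmented, and size selection depletes the long molecules further. Any surviving trace would be expressed only briefly, with our count coming four days after the last dose. That is very unlikely to move the result.

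We also deliver transfer RNA and Y RNA fragments, which could provoke innate sensing. To separate the groups, one preparation would have to be substantially more irritating, and with identical processing and the weak interferon responses of early stem cell derivatives, we have little reason to expect that.

We should therefore expect about the same surfactant protein C-positive count in the A549 and primary-cell groups, with both modestly above the reagent-only wells.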